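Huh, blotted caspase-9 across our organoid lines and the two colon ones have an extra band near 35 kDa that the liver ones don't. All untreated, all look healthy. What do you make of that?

My best bet is the p35 form of cleaved caspase-9 from normal turnover. Healthy colon organoids shed dying cells into the lumen, and those end up in your lysate.

- To check, break the organoids open, wash away the debris and blot beside unwashed material, probing for cleaved caspase-3 and PARP too. If all three fade, that's your answer. Harvest cold and on the same day after passage, since handling can add cleavage.
- If the band persists without those markers, consider the short splice isoform, caspase-9b. RT-PCR across exons 2 to 7 will distinguish it.
- If neither fits, try an antibody to another epitope to exclude cross-reactivity.

A staurosporine-treated liver sample makes a handy size reference, and it's worth checking that your antibody recognises cleaved forms.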